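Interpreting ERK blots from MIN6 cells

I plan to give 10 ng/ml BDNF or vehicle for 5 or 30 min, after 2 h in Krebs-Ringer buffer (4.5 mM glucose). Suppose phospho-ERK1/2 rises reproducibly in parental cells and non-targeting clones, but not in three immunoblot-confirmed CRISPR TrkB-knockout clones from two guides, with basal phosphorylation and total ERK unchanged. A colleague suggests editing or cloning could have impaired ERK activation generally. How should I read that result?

Comparing knockout clones works best in a uniform, stable line, where any single cell represents the parent. MIN6 meets that assumption imperfectly, since subclones and passages differ in differentiation and glucose responsiveness. The colleague's suggestion therefore has a reasonable basis.

To explain this result, however, a general defect would have to arise in all three knockout clones, across two guides, while sparing the non-targeting clones that underwent the same handling. Two guides are unlikely to share an off-target site, and if cloning often abolished the response, some control clones should have lost it too. The defect would also have to leave total ERK and basal phosphorylation intact. Normal basal phosphorylation does not prove that the pathway can be stimulated, but it argues against a broken Raf–MEK–ERK cascade. Loss of the known BDNF receptor explains everything without these coincidences.

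A second assumption comes from neurons, where BDNF activates ERK through the full-length TrkB kinase. Beta cells express largely the truncated TrkB.T1 form, which lacks the kinase domain, and a knockout removing both forms cannot distinguish them. This limits claims about mechanism, but does not affect whether the receptor is needed.

The result should be read as good evidence that TrkB is required for BDNF-induced ERK1/2 phosphorylation in MIN6 cells under these conditions. General impairment from editing or cloning is unlikely. Showing a normal response to an unrelated stimulus, such as EGF or phorbol ester, would answer the colleague directly, but the conclusion is reasonable without it.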